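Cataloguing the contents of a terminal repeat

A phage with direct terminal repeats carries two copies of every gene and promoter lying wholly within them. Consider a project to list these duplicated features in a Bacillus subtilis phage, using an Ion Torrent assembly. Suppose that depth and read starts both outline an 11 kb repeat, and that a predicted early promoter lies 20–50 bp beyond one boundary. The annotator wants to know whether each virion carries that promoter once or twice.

Scoring the promoter as single-copy from these boundaries could put it on the wrong side of the real end. In Ion Torrent data from Bacillus phages with long repeats, a dominant read-edge peak can lie about 75 bp inside the terminus, even when coverage and related isolates agree. The repeat then appears too short, by enough to exclude this promoter.

The boundaries must therefore be placed by run-off Sanger sequencing. For each end, design an outward-facing primer within the repeat, 150–250 bp from the candidate, and sequence directly from virion DNA. Look for the point where the signal roughly halves and Taq adds an untemplated A on leaving the template. The preceding base is the terminus. A trace showing neither feature calls for another primer further along. Both ends need this treatment, since accuracy at one does not vouch for the other.

Leave the promoter unassigned until the traces are read, then list it as duplicated only if it lies wholly between the confirmed boundaries.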